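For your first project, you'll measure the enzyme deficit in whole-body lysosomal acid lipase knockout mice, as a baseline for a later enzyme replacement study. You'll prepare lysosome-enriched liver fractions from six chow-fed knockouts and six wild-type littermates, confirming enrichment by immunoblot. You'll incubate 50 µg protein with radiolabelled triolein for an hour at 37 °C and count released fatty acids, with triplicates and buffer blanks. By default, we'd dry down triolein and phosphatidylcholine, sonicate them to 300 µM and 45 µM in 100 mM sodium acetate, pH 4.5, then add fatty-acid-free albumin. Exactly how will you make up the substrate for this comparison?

The deficit we can measure depends on how well the wild-type enzyme works on our substrate, so we start with the droplet surface. At pH 4.5 we largely suppress neutral lipases, and albumin takes up released fatty acids. But phosphatidylcholine gives an essentially uncharged surface, whereas lysosomal acid lipase normally works among anionic lipids and is stimulated in vitro by acidic phospholipids or suitable detergents. Our default has neither.

We could therefore get tight triplicates in which the wild type barely exceeds the knockout, because much of its enzyme never engages the droplets and other hydrolases supply a large share of the counts. Buffer blanks and an enrichment blot wouldn't reveal that, and we'd carry an understated deficit into the replacement study. Replacing some phosphatidylcholine with phosphatidylinositol, which stays negative at this pH, is a cheap remedy. A quarter is my starting estimate, and the optimum may differ.

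Could we err in the other direction? Knockout livers store triglyceride and cholesteryl ester even on chow, and that unlabelled lipid could compete with our tracer. However, a true null has no acid lipase activity to hide, so competition would mainly lower the background from other enzymes. It matters more once we measure partial rescue. Substrate depletion is the nearer concern, since 50 µg of enriched wild-type protein on a better emulsion might leave the linear range within an hour.

The default risks understating the deficit, so we'll change the phospholipid. Per millilitre of finished substrate, we'll dry 300 nmol triolein, including tracer, with 33.75 nmol phosphatidylcholine and 11.25 nmol phosphatidylinositol under nitrogen. We'll sonicate in 100 mM sodium acetate, pH 4.5, then add the usual fatty-acid-free albumin, prepared at the same pH, and use one fresh batch for both genotypes. Before running all twelve mice, we'll do one wild-type time course with and without Lalistat 2 to confirm that release is linear and mostly inhibitor-sensitive.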